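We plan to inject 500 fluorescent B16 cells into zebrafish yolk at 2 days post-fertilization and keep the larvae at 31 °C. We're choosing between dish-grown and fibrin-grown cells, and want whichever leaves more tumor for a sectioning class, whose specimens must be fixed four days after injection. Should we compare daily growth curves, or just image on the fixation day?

A lone endpoint loses whatever rises and subsides before it, much as heart injury markers in mice can be normal again by the time illness shows. Your grafts could do something similar, expanding until day 3 and then shrinking sharply, perhaps under immune attack. Yolk results vary among labs and include flat and falling curves, so a claim about growth would need testing with daily images and a second site.

But your class can only section what is there on day 4. However large a graft was the day before, that cannot change which preparation supplies more material.

Just image on the fixation day. Use identical settings for both groups, calculate tumor area times mean fluorescence for each larva, and choose the preparation with the greater burden across independent injections.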